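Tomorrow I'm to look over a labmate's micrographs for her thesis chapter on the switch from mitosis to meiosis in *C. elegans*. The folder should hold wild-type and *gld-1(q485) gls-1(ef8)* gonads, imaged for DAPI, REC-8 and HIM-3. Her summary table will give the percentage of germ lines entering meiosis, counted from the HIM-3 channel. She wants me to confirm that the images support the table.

Recounting that channel would only repeat an error. This double mutant enters meiosis without detectable HIM-3, so her table would show a false block. I need to open the other two channels and follow each gonad from its distal tip, looking for crescents where nucleoplasmic REC-8 dims. It doesn't have to disappear. I'll also ask her to stain phosphorylated SUN-1 and count entry wherever a zone of positive nuclei accompanies that boundary. If she has no time for new slides, we'll rescore by REC-8 and nuclear shape and name those markers in the legend.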